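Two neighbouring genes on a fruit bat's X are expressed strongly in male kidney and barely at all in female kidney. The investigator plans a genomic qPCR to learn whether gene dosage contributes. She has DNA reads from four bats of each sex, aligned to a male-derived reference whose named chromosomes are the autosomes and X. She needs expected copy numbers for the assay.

A quick answer of two copies in females and one in males could assign females genes they do not possess. Even with no Y listed, a male reference may have megabases of Y embedded in other chromosomes.

Model a window's read depth as d = kn + e, where n is copy number, k is depth per copy and e represents wrongly mapped reads. Autosomes yield approximately 2k, so dividing by each bat's autosomal depth removes sequencing effort. Averaging within sexes then gives the ratio R ≈ (female copies + b)/(male copies + b), where b = e/k.

When b is small, R approaches 2 for X-specific DNA and 1 for DNA shared equally. For Y DNA it becomes b/(1 + b), which is low but need not be zero. Hence R below about 0.3 nominates Y, although heavy mismapping can push true Y above that line.

Plot R across both genes and their flanks, including positions without female reads. If it drops, test for a male-only PCR product. For confirmed single-copy Y genes, expect zero female copies and one male copy, and withdraw them from the X expression analysis.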